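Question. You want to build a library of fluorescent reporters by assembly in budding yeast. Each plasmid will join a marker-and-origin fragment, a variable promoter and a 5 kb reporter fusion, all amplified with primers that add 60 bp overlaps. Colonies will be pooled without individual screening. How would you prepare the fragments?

Model answer. The long fragment's usefulness depends on a tiny part of its length. Whenever working and defective molecules are similar in size, a gel credits both to the expected product. In mismatch repair assays, for example, unrepaired DNA nicked on both strands can yield the same fragments as repaired DNA.

Here, a missing overlap removes only about 1%. Long products of accurate polymerases can probably have such incomplete ends, which could cost the library more reporters than point mutations would.

I would therefore re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases, alongside a no-template control and, if available, an assembled plasmid. If only the plasmid amplifies, I would remake that fragment with another polymerase, even a less accurate one, and retest before transforming.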